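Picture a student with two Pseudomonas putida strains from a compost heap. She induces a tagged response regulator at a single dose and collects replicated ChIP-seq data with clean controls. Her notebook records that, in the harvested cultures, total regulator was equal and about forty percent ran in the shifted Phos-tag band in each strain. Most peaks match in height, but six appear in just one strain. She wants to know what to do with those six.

Compare the DNA at those six sites, looking for missing genes or altered promoters, and confirm the absences at a looser cutoff. Why can she go straight there? Target lists can mislead when equal protein conceals unequal phosphorylation, which can hide sites in either strain. Then we'd want low and high induction for both. Labs have had mixed results with that effect, so check it in your own system. But her notebook already shows matching abundance and matching phosphorylation. Her single-dose comparison stands, and those six are reasonable strain-specific candidates.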